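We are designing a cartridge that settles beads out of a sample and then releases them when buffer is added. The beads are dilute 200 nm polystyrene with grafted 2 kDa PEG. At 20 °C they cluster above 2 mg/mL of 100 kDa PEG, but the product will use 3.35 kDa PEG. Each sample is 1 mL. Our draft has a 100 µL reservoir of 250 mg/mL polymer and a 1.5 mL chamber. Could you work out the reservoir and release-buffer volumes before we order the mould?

Hold the mould order, because the reservoir is probably far too small. It delivers about 23 mg/mL after mixing. That looks adequate by ordinary depletion scaling, but on these coated beads, 2–8 kDa PEG needs something like 40–50 times the mass concentration of 100 kDa PEG. Penetration of the soft coating by small coils is a possible explanation.

1. Take 80–100 mg/mL as the provisional onset. This is your 2 mg/mL multiplied by 40–50, and it needs no further molecular-weight correction.

2. Measure the actual value. The factor is thinly supported and cannot distinguish one short PEG from another. Make a 300 mg/mL stock and prepare final concentrations of 0, 40, 60, 80, 100, 125 and 150 mg/mL. Use the bead concentration expected in the chamber after mixing, and stay near 20 °C. Look for rapid separation and sediment. Refine around the first positive, or extend upward if all remain dispersed.

3. Size the reservoir for a dose comfortably above onset. The stock volume is the sample volume multiplied by target/(stock − target). With a 300 mg/mL stock, a target of 125 mg/mL takes 0.71 mL, and 150 mg/mL takes 1 mL. Provisionally allow a 1 mL reservoir.

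4. Enlarge the chamber. It must hold 2 mL plus mixing space, so about 2.5 mL is a sensible draft. Time the settling at its real depth.

5. Calculate the release volume from the liquid left with the sediment. If 100 µL remains at 150 mg/mL, adding 400 µL of buffer brings it to 30 mg/mL, well below the expected onset. Confirm that the beads redisperse, as they should if depletion holds them together.

Fix the dimensions only after the measured onset supports these numbers. Repeat the check if you change the coating or bead loading, since either can move the threshold.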